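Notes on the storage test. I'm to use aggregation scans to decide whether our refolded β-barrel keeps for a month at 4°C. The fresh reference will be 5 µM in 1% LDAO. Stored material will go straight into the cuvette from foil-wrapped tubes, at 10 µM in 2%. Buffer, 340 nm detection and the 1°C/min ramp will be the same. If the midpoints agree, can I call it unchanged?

Agreement means something only if undamaged samples would agree. Mine are alike in relative composition, but one is twice as concentrated. When two ingredients pull against each other, scaling both can leave a net shift, and that shift can conceal a real change as easily as create a false one.

Which way would it go? My instinct says that more protein aggregates sooner, but that applies at constant detergent. For a barrel like ours, doubling LDAO as well will probably raise the midpoint. Maybe the spare micelles keep partly unfolded molecules separated, though that is conjecture. So intact stored material ought to score above my reference. A tie could mean that deterioration has used up the advantage, and I'd be approving a bad storage method.

I can't treat equal detergent-to-protein ratios as equal assay conditions, then. On day zero I'll run fresh protein at 5, 10 and 25 µM in 1% LDAO, expecting a downward trend, and at 2.5, 5, 10 and 20 µM in 0.5, 1, 2 and 4%, expecting an upward one through 2%. Together these should show what each concentration contributes. After the month, I'll dilute the stored sample twofold with detergent-free buffer, check folding and oligomers, and compare it with the reference at 5 µM, 1% and 1°C/min.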